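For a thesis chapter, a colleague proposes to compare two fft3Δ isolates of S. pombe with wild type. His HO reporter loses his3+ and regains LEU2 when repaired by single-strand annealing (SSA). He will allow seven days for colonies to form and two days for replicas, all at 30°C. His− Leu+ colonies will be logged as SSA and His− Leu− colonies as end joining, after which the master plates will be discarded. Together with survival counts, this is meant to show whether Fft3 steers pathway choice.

The end-joining category has to change. Most or all His− Leu− colonies of this mutant carry the SSA product, even with the incubation times he proposes. His rule would miss those events and point to a pathway switch that is not there. I recommend this revision.

1. He should keep the masters, log double negatives as unassigned, and streak 10–20 from each strain to obtain single colonies.

2. Most importantly, he should amplify and sequence LEU2 and the HO site, running parental and Leu+ controls in parallel. Rebuilt LEU2 with loss of the intervening DNA is SSA. Only a sequenced end-joining junction justifies the other label, and a clone that will not amplify gets no label.

3. Taking f as the SSA fraction among representative tested clones, he should add f times the double-negative count to the His− Leu+ count. The result needs correction for uninduced background, and f needs a binomial interval.

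4. The reason these colonies fail on replicas is unknown. If the chapter must address it, he can try longer incubation of confirmed clones restreaked with and without leucine. That may not rescue them, and persistent negatives should have their entire LEU2 sequence and its expression checked.

5. He should quantify cutting from 0 to 5 hours by qPCR across the HO site against an uncut locus. The mutant should reach about half the wild-type level by five hours.

6. He should also run a qPCR time course across the rebuilt junction, scaled to each strain's own 24-hour value. The mutant's product will still appear late. Scaling accounts for the amount of cutting but not its pace, so slower cutting could contribute, and the curves belong side by side.

7. Survival, timing and junction type should each be reported in their own right. The mutant survives induction less well, but neither that nor the delay is evidence of extra end joining.

He should proceed on this basis, counting every SSA junction as SSA regardless of growth on the replica.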